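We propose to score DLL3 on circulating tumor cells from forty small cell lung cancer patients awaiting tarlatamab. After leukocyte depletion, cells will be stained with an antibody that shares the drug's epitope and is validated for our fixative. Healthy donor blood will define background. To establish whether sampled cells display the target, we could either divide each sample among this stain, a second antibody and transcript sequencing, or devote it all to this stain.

Relying on a single binding site invites the question of what variants might escape it, since they would be recorded as absent. Primers based on a reference strain of a cattle mycoplasma, for instance, overlook a divergent gene copy carrying mutations associated with poor antibiotic susceptibility. With DLL3, altered splicing can apparently defeat antibodies to the cytoplasmic tail while leaving tarlatamab's extracellular site intact.

That error requires the stain and drug to bind different places, and here they bind the same one. A tail variant retaining the drug's site retains the antibody's too. I support the second option, which puts all of these scarce cells into the measurement wanted. Report the fraction staining above background as planned.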